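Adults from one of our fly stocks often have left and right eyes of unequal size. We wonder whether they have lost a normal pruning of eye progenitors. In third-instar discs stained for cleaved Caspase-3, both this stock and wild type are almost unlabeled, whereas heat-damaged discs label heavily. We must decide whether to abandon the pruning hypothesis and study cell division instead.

Roughly, labeled area equals dying area multiplied by detection efficiency. Caspase-3's efficiency can be high after injury yet poor at baseline, so heated discs cannot calibrate it, and two blank genotypes could conceal a real difference.

Testing pruning therefore requires a detectable wild-type baseline. Stain for cleaved Dcp-1 (1:200), which may reveal dying progenitors just ahead of the furrow. Check wild type first, since laboratories inexplicably differ on this. If signal appears, compare genotypes by positive pixels divided by total anterior eye-field pixels, at one threshold. If none appears, pruning remains unresolved.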